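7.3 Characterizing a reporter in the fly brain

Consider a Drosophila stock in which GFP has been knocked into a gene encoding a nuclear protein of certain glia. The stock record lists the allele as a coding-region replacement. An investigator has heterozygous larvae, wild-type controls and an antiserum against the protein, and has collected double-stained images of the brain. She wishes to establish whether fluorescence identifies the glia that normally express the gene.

Establish that the antiserum ignores the reporter before scoring double-labeled cells. Nominal replacements can preserve a short native reading frame joined to GFP. If the antiserum binds this remnant, the reporter supplies its own confirmation wherever it is expressed.

Begin with single optical sections of both genotypes, including high-gain images. Staining that is nuclear in wild type but fills green cell bodies in the knock-in is a warning. Next, sequence genomic DNA from the 5′ untranslated region into GFP, and compare the translation with the immunogen. Test any predicted fusion by staining cultured cells expressing it, alongside cells expressing plain GFP.

Recognition calls for an independent reference, such as the glial marker Repo. Pair it with the native protein in wild type and with GFP in age-matched knock-ins. Divide each double-positive count first by all cells positive for the protein or GFP, then by all Repo-positive cells. Both fractions should agree between genotypes, even as native expression changes during development. Such agreement supports fidelity at the population level only.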